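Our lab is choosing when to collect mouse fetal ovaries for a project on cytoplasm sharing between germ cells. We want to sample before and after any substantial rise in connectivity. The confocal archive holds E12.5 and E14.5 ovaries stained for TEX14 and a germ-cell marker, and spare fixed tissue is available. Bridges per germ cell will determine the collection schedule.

1. Co-stain spare tissue for RacGAP, TEX14 and germ cells. TEX14 accumulates gradually, marking roughly half of bridges at E12.5 and 90% at E14.5.
2. Hide TEX14 and count RacGAP rings joining two germ cells, because requiring TEX14 halves early counts.
3. Score TEX14 afterward, including patches, to measure maturity. Check this fraction at each age, since the expected values rest on limited evidence.
4. Schedule collections using RacGAP bridges per germ cell, because the archived stain could suggest a near doubling even with unchanged connectivity.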